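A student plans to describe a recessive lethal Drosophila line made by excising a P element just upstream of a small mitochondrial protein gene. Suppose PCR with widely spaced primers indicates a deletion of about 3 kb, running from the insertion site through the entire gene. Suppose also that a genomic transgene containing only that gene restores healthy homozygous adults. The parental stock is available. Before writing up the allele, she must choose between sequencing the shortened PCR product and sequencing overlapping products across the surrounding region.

**1. Which step matters most, and how should she carry it out?**

She should sequence across the deletion junction in the shortened product. First she prepares DNA from homozygotes, selecting nonfluorescent embryos from a stock with a GFP balancer and no rescue transgene. She then amplifies with the primers flanking the deletion, purifies the product and reads it from both ends. Aligning those reads with the parental sequence and the reference locates the two breakpoints. Finally, she checks that the whole gene lies between them and notes any transposon remnant or extra bases at the join. The gel gives only an approximate size, so the sequence is needed to define the allele.

**2. When would broader sequencing be needed, and does that apply here?**

It is needed when a phenotype maps to the locus but the insertion site offers no explanation. A lethal excision can look precise and still be an allele of the targeted gene. Such lines can carry tiny indels 1–2 kb away, although this is known from only one insertion, at *acal*, and the indels are not proven to cause death. With a line like that, she would cross it and its parent to a spanning deficiency. If only the excision failed to complement, she would sequence the gene and flanks against the parent to find candidates.

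Here the deletion removes the gene, and supplying the gene restores viability. No unexplained lethality remains for a wider search to account for.

**3. What can she conclude, and which option should she take?**

Rescue ties a phenotype to the region carried in the construct. Her construct contains one gene, and that same gene is missing from the mutant chromosome. Together these facts support attributing the lethality to its loss. She should sequence the shortened product, report the breakpoints with the rescue, and use the line as a null allele.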